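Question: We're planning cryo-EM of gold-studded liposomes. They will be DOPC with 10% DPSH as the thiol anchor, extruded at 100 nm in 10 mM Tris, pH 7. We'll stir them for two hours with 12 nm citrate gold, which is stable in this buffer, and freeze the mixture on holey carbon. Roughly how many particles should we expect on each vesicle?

Best answer: People usually fear that buffer will clump the gold, but yours is stable in it. Consider, though, what that stability means when you want a colloid to stick to something. Charge-stabilised particles stay dispersed by repelling their neighbours, and in low salt they fend off any other surface of the same sign, however reactive.

Your vesicles are such a surface, because DPSH contains a negative phosphate. Expect mostly bare membranes, with the citrate gold lying elsewhere. You could spend a microscope session deciding that blotting had stripped off particles that were never attached.

Au–S bonds need contact, which thiols alone won't secure, so give the vesicles a positive charge first. Use DOPC, cationic DOTAP and DPSH at 65:25:10 by mass, aiming for about +38 mV. Add 100 µL at 3 mg/mL to 220 µL of stirring colloid (roughly 1 mM gold atoms) and stir for two hours. You'll have to count the loading from your images, but before freezing, look for a Z-average some 15–45 nm above that of bare vesicles, without a separate gold peak.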